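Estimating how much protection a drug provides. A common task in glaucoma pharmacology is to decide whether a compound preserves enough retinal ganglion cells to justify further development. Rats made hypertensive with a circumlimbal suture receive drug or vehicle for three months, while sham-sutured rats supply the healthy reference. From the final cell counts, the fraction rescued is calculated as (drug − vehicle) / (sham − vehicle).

This fraction is inflated if the shams also lose cells. A flat sham loop, despite admitting forceps and initially leaving pressure unchanged, can produce chronic hypertension within three to five weeks, even in adults. Tie shams very loosely, and redo any lacking visible gaps above the conjunctiva after the final throw. Because some still fail, record awake pressures weekly at a set hour until the endpoint. Before calculating rescue, apply a prespecified criterion suited to baseline values, such as at least 80% of readings below 20 mmHg, and report the exclusions.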